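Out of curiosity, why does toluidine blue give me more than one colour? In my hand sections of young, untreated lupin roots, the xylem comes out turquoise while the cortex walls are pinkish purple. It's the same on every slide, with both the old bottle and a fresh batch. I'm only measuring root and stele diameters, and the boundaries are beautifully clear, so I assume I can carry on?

Yes, carry on, because that is exactly how toluidine blue should look. The dye is metachromatic, meaning that its colour depends on how its molecules are arranged when they bind.

Cortex walls are rich in pectin, whose closely spaced negative charges attract the positively charged dye and make its molecules stack together. Stacking shifts the light they absorb towards shorter wavelengths, so you see pinkish purple. In lignified xylem walls, the dye molecules stay further apart and look blue to turquoise. You are effectively getting a free map of wall chemistry from a single stain, which is why both bottles give the same result.

For your diameters, section at a consistent distance from the root tip and use the same stele boundary each time, usually the outer edge of the pericycle. If a slightly slanted cut makes a round root look oval, the shorter axis is the better estimate of its true diameter.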